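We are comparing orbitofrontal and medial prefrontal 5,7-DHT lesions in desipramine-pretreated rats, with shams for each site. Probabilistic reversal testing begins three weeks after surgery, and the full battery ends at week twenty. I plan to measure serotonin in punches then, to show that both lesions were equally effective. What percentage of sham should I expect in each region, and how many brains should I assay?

At week twenty, expect orbitofrontal serotonin around 100% of sham and medial prefrontal serotonin still partly reduced. Both can be down by about four fifths or more at week three, so unequal recovery would masquerade as unequal surgery.

1. Keep reversal testing early, and add identically infused rats with shams for each site. Harvest them as reversals start, and compare lesion strength there.
2. Allow 16 × (SD/difference)² + 1 rats per group for 80% power at two-sided 0.05. Supposing an SD of 32 percentage points, an 80-point loss needs four, plus reserves. Demonstrating that the two lesions are equivalent needs a stated margin and usually more rats.
3. Assay catecholamines and neighboring cortex as well, always against raw sham concentrations. Neither region is a safe control for the other.
4. Use the final brains to describe recovery, keeping animals with normal values in the analysis.

These are rough expectations from few animals. If later tasks matter, collect another cohort at that point to see how much depletion remains.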